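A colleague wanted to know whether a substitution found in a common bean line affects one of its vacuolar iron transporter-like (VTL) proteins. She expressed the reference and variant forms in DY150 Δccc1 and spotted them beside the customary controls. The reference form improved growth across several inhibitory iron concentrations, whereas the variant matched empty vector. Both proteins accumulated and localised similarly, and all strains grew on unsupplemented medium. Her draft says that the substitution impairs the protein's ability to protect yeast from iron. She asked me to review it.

The routine reading takes absent growth as absent activity, and its weakness is that the yeast strain can be responsible for the absence. This arises with Δccc1 in BY4741, where VTLs capable of rescuing the W303-derived DY150 mutant may fail completely. Had she brought me a candidate that failed in BY4741, I would have asked to see it in DY150 first.

She worked in DY150 from the outset, however, and the reference form of this very protein rescues in her cells. The host is plainly able to reveal its activity, so her comparison can be taken at face value. She has also covered the ordinary alternatives by varying the iron and examining protein amount and location.

I recommend keeping the conclusion, with no further strain work. The figure should show both forms next to the empty-vector mutant, with and without iron, and the legend should name the strain and concentrations. She is right to confine the sentence to yeast, because these plates cannot establish that the variant is inactive in the bean plant.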